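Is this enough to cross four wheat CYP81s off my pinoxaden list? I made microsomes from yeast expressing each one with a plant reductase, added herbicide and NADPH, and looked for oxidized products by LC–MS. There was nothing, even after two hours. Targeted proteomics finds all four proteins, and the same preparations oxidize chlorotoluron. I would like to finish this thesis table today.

Not yet. Some wheat CYP81s oxidize a little pinoxaden in living yeast while showing nothing in microsomes. Longer exposure might explain this, but that is untested. Neither expression nor chlorotoluron turnover validates your negative.

Feed induced cultures pinoxaden for 24 hours, alongside empty-vector yeast, and compare the supernatants by LC–MS for small product peaks. Include a known pinoxaden oxidizer in both formats if available; otherwise, mark any blanks as unvalidated.

Don't switch everything to cells, though. Nicosulfuron can fail in the opposite direction, so begin that one with microsomes and NADPH.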